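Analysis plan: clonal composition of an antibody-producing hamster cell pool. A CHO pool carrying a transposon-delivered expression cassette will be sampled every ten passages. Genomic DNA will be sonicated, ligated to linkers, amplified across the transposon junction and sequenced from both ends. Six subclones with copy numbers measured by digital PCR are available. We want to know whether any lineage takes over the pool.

Linkers will carry a unique molecular identifier (UMI), made of two random six-base blocks around a fixed anchor. We will reject anchor mismatches and record UMIs before trimming.

Pairs will be aligned with BWA-MEM without a whole-read identity cutoff. A lineage's reads share their flanking sequence, so a local difference from the reference could make nearly all fail a 95% BLAT filter, erasing even the leading lineage. We will instead require three exactly matching genomic bases at the junction, at least 60 aligned bases and, in repeats, high mapping quality. Ambiguous hits will be reported separately, and positions within about seven bases merged.

Abundance will be a site's distinct UMIs divided by the total across sites. Read and shear-length fractions will be secondary, since large clones exhaust the available lengths and are underestimated even after correction.

Evidence for these failures comes from one cell line, so we will test our settings before fixing them. Each subclone with k copies should show k major sites near 1/k each, and a single-copy subclone diluted into polyclonal DNA should track its input through 50% and 75%.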